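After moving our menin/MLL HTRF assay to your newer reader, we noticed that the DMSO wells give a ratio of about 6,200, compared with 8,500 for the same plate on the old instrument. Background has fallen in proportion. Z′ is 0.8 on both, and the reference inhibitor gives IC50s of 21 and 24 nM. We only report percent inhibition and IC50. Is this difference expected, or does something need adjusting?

Yes, this difference is expected, and nothing needs adjusting. The HTRF ratio depends on each reader's optics, light source and relative sensitivity at 665 and 620 nm, so the same plate gives different absolute values on different instruments.

Your signal and background have fallen in proportion, so that scaling cancels when you calculate percent inhibition. A Z′ of 0.8 is excellent, and IC50s of 21 and 24 nM are well within normal variation.

Carry on normalising to the controls on each plate, and record this comparison with the changeover date. If your SOP or analysis template has an acceptance limit based on the raw ratio, reset it from the first several runs on the new reader so that good plates aren't flagged.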